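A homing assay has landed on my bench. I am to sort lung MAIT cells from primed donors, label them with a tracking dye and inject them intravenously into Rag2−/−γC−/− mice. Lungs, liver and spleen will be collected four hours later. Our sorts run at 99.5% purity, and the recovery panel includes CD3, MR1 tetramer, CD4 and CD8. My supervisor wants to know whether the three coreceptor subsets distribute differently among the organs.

The harvest comes four hours after injection, which leaves no time for meaningful expansion. Conventional T cells become a problem in these hosts when they have days to weeks to outgrow their tiny starting share. For an experiment of that length, I would give a brief early course of anti-CD4 and anti-CD8, which clears them while largely preserving the eventual MAIT subset mixture. Here the sort purity still describes the transferred population, and my tetramer gate will exclude the few contaminants wherever they lodge. I will do the ordinary transfer without depleting antibodies.

I will check purity after sorting and keep an aliquot to measure the input subset split. At harvest, I will gate live, dye-positive, CD3+ tetramer+ cells and count each subset with beads. For each organ, I will divide the number recovered in a subset by the number of that subset injected, then compare these recoveries within each mouse. I will describe the result as early distribution, since some cells will still be inside blood vessels.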